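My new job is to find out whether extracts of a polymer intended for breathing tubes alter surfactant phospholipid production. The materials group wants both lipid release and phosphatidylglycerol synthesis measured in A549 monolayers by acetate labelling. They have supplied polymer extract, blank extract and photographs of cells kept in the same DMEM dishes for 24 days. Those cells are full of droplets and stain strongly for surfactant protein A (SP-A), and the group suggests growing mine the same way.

The choice that matters most is culture age, and I should harvest within the first week. The photographs cannot tell me that the cells are productive. Old A549 monolayers stop dividing, store sterol esters and regain SP-A while their respiration and secretion fall. At 24 days, I would expect about a third of the cells to be dead or dying and phosphatidylglycerol synthesis to be almost gone. A harmful extract could look harmless because there was nothing left to inhibit.

Secretion relative to protein is best around day 7, whereas phosphatidylglycerol synthesis is already slipping by then. I therefore need two sets of dishes.

1. I will plate about 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, feeding at intervals of two to four days. Changing to Ham's F-12 would not rescue phosphatidylglycerol.
2. I will label the synthesis set from day 2 to day 4 and the secretion set from day 5 to day 7. Each gets serum-free medium with 0.5 µCi/mL carbon-14 acetate and either polymer extract or blank.
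3. At each harvest, I will keep both medium and cells, count the lipids extracted from the medium, assay cell protein and resolve cellular lipids by thin-layer chromatography.
4. I will calculate secretion as (lipid counts/mL × mL of medium) ÷ cell protein, and see whether the trend holds per cell.
5. I will record total incorporation beside the percentages, because phosphatidylcholine can take a larger share of a shrinking total.
6. I will test unlabelled companion wells with annexin V and propidium iodide, since lipid shed by dying cells could pass for secretion.

The timings come from a single laboratory, and the late deterioration is firmer than the best day. If I plate more densely, decline will probably come sooner, so I would first compare days 4, 7 and 10. My report will describe 48-hour turnover per unit biomass in A549 monolayers, which may not predict how primary cells respond.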